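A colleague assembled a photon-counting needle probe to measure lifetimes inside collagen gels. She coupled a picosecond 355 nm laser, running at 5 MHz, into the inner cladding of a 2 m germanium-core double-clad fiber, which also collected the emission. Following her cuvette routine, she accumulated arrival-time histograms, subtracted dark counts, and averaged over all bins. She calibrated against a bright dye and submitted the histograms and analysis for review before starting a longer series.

The averaging range needs to change. Her cuvette routine assumes that every photon above the dark level comes from the specimen, but this fiber also fluoresces, at wavelengths that overlap collagen's. With cladding excitation, most of that emission originates near the laser end. It should therefore form an early peak, with the gel's photons following after the out-and-back transit, 2nL/c. For group index n near 1.5 and length L of 2 m, that is about 20 ns.

Averaging across both peaks pulls the answer down. If one count in twenty belongs to the fiber, the shift is about 1 ns. The bright dye will not cancel it, because the fiber supplies a smaller share of that histogram. She can probably keep the hardware and proceed as follows.

1. Adjust the coupling so that as little light as possible enters the core.
2. Collect histograms from buffer and gel, and locate the delayed peak that only the gel produces.
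3. Keep the total count rate, including the early peak, near or below 1% of the laser rate. Early photons can leave the counter dead when gel photons arrive.
4. Discard all bins before the valley. Keep the delayed peak's complete onset and five to seven lifetimes after it, and subtract the flat background.
5. Compute τ = ΣtN(t)/ΣN(t) − t₀ from the retained counts N. Redetermine t₀ for each channel by cropping the dye histogram likewise and subtracting the dye's known lifetime from its mean arrival time.
6. Require a flat buffer histogram over those bins, a stable lifetime at different distances from a gel surface, and a correct value for an independent standard.

These checks matter because the approach is not widely validated. A lingering fiber tail calls for more length or blank subtraction. Fluorescent epoxy at the needle tip should be replaced, because its photons would land in the same bins as the gel's.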